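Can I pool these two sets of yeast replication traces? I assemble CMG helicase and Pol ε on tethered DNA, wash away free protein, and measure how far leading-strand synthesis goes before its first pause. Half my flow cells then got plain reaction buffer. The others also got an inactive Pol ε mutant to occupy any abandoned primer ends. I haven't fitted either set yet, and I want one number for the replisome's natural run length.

A pooled number could overstate the natural run length. Inactive polymerase may bind and stabilize the helicase while the resident keeps working, so runs can lengthen. Even a polymerase that quickly leaves DNA on its own may resist exchange at a fork.

Fit the sets separately, and add a third with active polymerase at the mutant's concentration. Equal lengthening over buffer suggests noncatalytic stabilization. Shorter runs with mutant than with active enzyme suggest exchange, but only shortening below buffer points to displacement, since occupying abandoned ends cannot cut a run short. Report the buffer-only value.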